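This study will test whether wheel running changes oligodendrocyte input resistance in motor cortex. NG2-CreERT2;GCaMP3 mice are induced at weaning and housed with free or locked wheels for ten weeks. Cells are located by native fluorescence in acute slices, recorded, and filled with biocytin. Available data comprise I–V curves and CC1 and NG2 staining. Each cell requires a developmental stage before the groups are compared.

Linear, CC1+/NG2− cells will be classified by default as "differentiating (putatively premyelinating)," with selection by live fluorescence stated. This profile precedes myelination, and GCaMP3 fades as cells mature, so visible cells will probably be immature despite the ten-week interval. A cell will be reclassified as myelinating only if thin confocal sections show its filled processes joining sheaths positive for myelin basic protein. Because evidence for the fading is qualitative, we will check whether anti-GFP amplification of fixed sections uncovers myelinating cells missing from our recordings.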